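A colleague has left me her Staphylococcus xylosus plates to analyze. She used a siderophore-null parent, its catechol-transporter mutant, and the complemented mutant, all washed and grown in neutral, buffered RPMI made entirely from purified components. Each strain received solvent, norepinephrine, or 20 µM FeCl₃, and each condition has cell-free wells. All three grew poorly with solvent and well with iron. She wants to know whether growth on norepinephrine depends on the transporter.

I first want to know whether the solvent wells are a fair baseline. They may not be when a medium contains casamino acids, because that hydrolysate can supply catechol-like iron carriers that feed the parent and leave the transporter mutant behind. Her medium was made from purified components, so that source is absent. The parent's poor growth with solvent agrees with this. I can analyze the plates as they stand.

First, I will subtract the matching cell-free reading from every well. Matching matters because catechols can develop color as they oxidize or bind iron.

Second, I will average technical wells within each independent culture, so that cultures are my replicates.

Third, I will plot the solvent and iron controls. Poor growth with solvent and good growth with FeCl₃ show that iron is limiting, and that the mutant can grow when it has enough.

Fourth, I will calculate a gain for each culture: blank-corrected OD with norepinephrine minus blank-corrected OD with solvent. I will use the same time point throughout.

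Fifth, I will compare those gains directly, estimating parent minus mutant and complemented strain minus mutant, each with a confidence interval. If she ran the strains together on several days, I will pair them by day.

Finally, I will interpret the pattern. If the parent's gain shrinks in the mutant and returns with complementation, I will report that norepinephrine-supported growth depends on the transporter under these conditions. If all three gain about equally, the transporter is not required. If the mutant loses the gain and complementation fails to restore it, I cannot yet assign the loss to that gene.

She will get a plot of the gains, the two comparisons, and my conclusion. There is no reason to change her medium or ask for more plates.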